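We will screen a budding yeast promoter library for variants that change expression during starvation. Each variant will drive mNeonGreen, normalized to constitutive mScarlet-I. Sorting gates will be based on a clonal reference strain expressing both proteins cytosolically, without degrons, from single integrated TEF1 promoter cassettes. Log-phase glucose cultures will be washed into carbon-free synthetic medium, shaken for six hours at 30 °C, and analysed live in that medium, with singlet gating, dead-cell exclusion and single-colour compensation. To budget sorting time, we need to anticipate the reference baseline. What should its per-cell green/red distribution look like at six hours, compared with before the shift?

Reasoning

The simple expectation is one narrow peak that barely moves. Both cassettes share a promoter, both proteins are stable, and carbon withdrawal largely stops translation and growth, so their abundance ratio should be nearly frozen. Continued maturation of the slower mScarlet-I should lower green/red somewhat, but fairly uniformly. Autofluorescence is small beside TEF1 expression, and the gating and compensation cover doublets, dead cells and spillover.

Fluorescence also depends on brightness per molecule, however. Without glucose, proton pumping falls, and in ordinary acidic synthetic medium the cytosol can drop from above pH 7 to around 6 or below. mNeonGreen, with a pKa near 5.7, should then dim more than mScarlet-I, with a pKa near 5.4. Live analysis in the starvation medium preserves this quenching.

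Whether that merely moves the peak depends on whether all cells acidify alike. Clonal cells growing on glucose differ in their readiness to respire. After abrupt withdrawal, those able to respire can maintain some ATP and pH control, while strongly fermentative cells can remain arrested and more acidic for hours. The latter still have intact membranes and would pass dead-cell exclusion. Two physiological states could therefore give two ratios from identical protein contents.

The expected baseline is a tight single peak before the shift, becoming a lower, broader and probably bimodal distribution at six hours, with one population nearer the original ratio and another distinctly dimmer in green. The downward shift is very likely. Cleanly resolved peaks are less certain, and their proportions will depend on strain and medium pH.

Sorting time should be budgeted from a six-hour reference pilot that includes an aliquot clamped at neutral pH. If clamping collapses the distribution to one peak, the library should be sorted under a viable neutralizing condition, since otherwise the low gate risks collecting acidified cells instead of weak promoters.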